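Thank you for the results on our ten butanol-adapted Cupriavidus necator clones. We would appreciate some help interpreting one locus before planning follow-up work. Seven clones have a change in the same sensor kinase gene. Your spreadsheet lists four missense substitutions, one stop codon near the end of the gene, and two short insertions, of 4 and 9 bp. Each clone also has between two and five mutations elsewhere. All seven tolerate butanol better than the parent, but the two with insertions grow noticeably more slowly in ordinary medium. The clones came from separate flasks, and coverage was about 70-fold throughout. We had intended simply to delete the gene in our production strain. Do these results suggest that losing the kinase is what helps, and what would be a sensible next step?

The results strongly implicate the kinase, but they do not show that losing it is what helps, so I would hold off on deleting it in your production strain. My best guess is that altered or partly reduced signaling gives the benefit.

Seven independent hits are convincing evidence of selection. However, when simple loss is favored, we usually see more early stops, frameshifts and deletions. Here, the four substitutions preserve the reading frame, and the late stop may leave a working protein. Many sensor kinases also act as phosphatases on their response regulators, so these changes could even increase pathway activity.

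As listed, the 4 bp insertion causes a frameshift and the 9 bp one does not. However, if either repeats the adjacent bases, a whole insertion sequence could be interrupting the gene. These mobile elements often duplicate their target, and short-read calls may show only that duplication.

The slow growth is another reason for caution. If both insertions inactivate the protein, complete loss may give tolerance at a cost that the other alleles avoid. With only two clones, though, their other mutations could equally be responsible.

I would first run PCR across both insertions alongside the parent, allowing extension for several kilobases, and Sanger sequence the products. An element typically adds 0.5 to 2 kb. Also map the changes onto the protein's domains using InterPro. Clustering in the linker or near the phosphorylated histidine would favor altered signaling. Then make three strains in the parent by sacB allelic exchange: a clean in-frame deletion and two missense alleles from your best-growing tolerant clones. Add the 4 bp insertion if you can, provided it really is only 4 bp. Compare them with the parent and evolved clones, using at least three biological replicates, without butanol and at two or three inhibitory concentrations.

If the deletion matches the missense strains and grows normally, your original plan is sound. If it grows slowly or gives less tolerance, transfer the best missense allele instead. If none reproduces the tolerance, restore the wild-type gene in an evolved clone to test whether the effect depends on its other mutations. Before committing, measure titer and yield in the production background, since better tolerance does not always improve output.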